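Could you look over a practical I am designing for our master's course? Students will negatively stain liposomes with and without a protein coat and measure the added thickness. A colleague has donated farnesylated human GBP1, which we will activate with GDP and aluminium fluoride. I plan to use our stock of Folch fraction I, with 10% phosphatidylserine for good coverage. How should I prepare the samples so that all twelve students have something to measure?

Buy brain polar lipid extract, or replace your phosphatidylserine supplement with 25% cholesterol. Your present recipe will probably give students bare vesicles surrounded by protein discs and stacks. GBP1 can shelter its lipid anchor inside its own polymers, and making Folch more anionic with phosphatidylserine or PI(4,5)P2 does not draw it onto the membrane. This has not been everyone's experience, so rehearse with your actual stocks.

1. Extrude vesicles containing 0.5% rhodamine-PE to 100 nm. Use them at 0.5 mg/ml with 10 µM GBP1 in buffer containing magnesium.
2. Activate for 10–15 minutes at room temperature with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF.
3. At the rehearsal, use protein carrying Alexa Fluor 488 near its C-terminus and confirm that activation increases FRET. A spin would bring down unbound polymers too.
4. Stain a tenfold dilution, and give everyone a protein-only grid for comparison.

Have students measure the fringe hugging the membrane, expecting roughly 28 nm. Warn them that the free discs, about 59 nm across with a dense hub, resemble tiny coated vesicles.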